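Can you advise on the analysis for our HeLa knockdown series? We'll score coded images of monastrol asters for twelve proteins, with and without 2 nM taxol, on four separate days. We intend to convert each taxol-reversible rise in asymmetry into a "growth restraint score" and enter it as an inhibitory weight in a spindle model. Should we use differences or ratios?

Scorer bias would normally be my first question, but coding the images covers it.

Either formula, though, turns the size of an abnormality into a signed quantity. If opposing faults can produce that abnormality, the sign comes from your assumption, and no arithmetic will correct it.

Depleting a protein that promotes assembly can also cause taxol-reversible asymmetry, for reasons nobody has established. Your model would give that protein an inhibitory weight. Results vary among labs, so check whether this affects any of your twelve.

Report differences from same-day controls as evidence of involvement in spindle dynamics, and get the signs elsewhere. For each hit, follow spindle regrowth after an hour on ice, including time zero, and test the purified protein's effect on polymerisation and cold stability. Enter a sign only where the cellular and biochemical answers match. If the weights represent plus-end speed, measure it from EB3 comets in mitotic cells, since bulk assays mix nucleation, elongation and stability.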